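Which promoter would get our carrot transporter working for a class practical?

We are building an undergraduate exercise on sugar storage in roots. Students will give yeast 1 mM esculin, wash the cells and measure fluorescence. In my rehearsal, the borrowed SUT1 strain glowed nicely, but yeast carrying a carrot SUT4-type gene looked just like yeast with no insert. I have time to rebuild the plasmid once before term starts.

Best answer: Change the substrate concentration before rebuilding anything. SUT4 carriers generally bind weakly, so a perfectly good construct can look completely blank at 1 mM. Give both the carrot and no-insert strains 8 mM esculin, fully dissolved at pH 5. Include separate wells with 20 mM sucrose, glucose or sorbitol, and expect sucrose to stand out as an inhibitor if uptake is specific.

Experience differs among labs, and this recipe was developed for potato, so rehearse a few concentrations before class. Extra esculin is unlikely to rescue protein that never reaches the plasma membrane.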